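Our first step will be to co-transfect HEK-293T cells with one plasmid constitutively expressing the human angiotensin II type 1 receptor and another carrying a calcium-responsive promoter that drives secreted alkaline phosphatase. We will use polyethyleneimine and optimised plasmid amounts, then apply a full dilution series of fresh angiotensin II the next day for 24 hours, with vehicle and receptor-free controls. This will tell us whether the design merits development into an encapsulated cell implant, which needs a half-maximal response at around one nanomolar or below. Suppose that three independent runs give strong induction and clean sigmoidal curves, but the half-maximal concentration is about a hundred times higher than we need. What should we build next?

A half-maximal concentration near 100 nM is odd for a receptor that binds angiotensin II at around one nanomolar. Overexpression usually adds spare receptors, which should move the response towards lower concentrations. But that argument pictures a uniform population, and a day after co-transfection some cells will hold a great deal of each plasmid and others almost none. Optimised amounts do not cure that, and strong induction shows only that some cells respond to plenty of ligand. Since an implant would need stable cells anyway, I have to ask whether this curve describes the design or the way it was delivered.

Here deduction stops, because integration could lower receptor numbers as easily as improve their balance. What has been found experimentally is that integrating the receptor can lower the midpoint greatly, sometimes by as much as your whole gap. That rests on thin evidence, and the mechanism has not been isolated.

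I would make a stable pool with the existing receptor and reporter, using a selectable transposon for each. After about ten days of selection, repeat the dilution series with transiently transfected cells alongside. I think there is a good chance that the design will suffice, and I would add amplification only if stable cells still fall short.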